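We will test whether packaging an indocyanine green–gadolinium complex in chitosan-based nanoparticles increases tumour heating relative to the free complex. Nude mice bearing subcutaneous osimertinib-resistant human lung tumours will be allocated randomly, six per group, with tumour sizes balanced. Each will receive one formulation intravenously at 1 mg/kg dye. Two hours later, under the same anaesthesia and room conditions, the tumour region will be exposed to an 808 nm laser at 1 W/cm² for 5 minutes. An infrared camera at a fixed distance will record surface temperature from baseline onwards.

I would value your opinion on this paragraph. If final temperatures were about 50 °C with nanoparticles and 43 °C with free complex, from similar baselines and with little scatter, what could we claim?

The dye starts at the same dose in both groups. Once injected, the free complex can bind plasma proteins, be cleared through the liver or reach the tumour. Particles can circulate, leak dye, lodge in liver and spleen or accumulate in the tumour. Packaging may also alter aggregation and bleaching. These routes determine how much working absorber is present at two hours, so they are part of the effect being tested, although temperature cannot distinguish among them.

The light is then reflected, scattered or absorbed, and some is absorbed by blood and tissue regardless of dye. Could that explain the result? At 808 nm and 1 W/cm², background warming of roughly a few degrees is plausible and could account for much of the rise to 43 °C. However, it occurs in both groups. To create a 7 °C gap, native absorption would have to differ greatly between randomised, size-balanced tumours under identical exposure, which is very unlikely.

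Absorbed energy becomes mostly heat, some of which is conducted inward or carried off by blood. The camera sees only the skin surface and misses the deeper temperature, but this limitation is also shared, and matched anaesthesia and baselines keep losses comparable.

The design therefore supports the claim that, at 1 mg/kg dye and two hours after injection, the nanoparticle formulation produced about 7 °C more tumour surface heating than the free complex under this irradiation. A saline-plus-laser group would be needed only to state how much of each rise came from dye. Greater tumour uptake, deep heating and therapeutic benefit would each require their own measurements.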